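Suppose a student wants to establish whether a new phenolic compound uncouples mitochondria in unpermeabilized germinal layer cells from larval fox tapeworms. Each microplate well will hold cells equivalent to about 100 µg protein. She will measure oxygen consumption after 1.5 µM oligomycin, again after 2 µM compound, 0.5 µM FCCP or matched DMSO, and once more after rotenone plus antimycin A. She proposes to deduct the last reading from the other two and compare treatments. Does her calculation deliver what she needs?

Measured oxygen consumption is the sum of a mitochondrial rate M and a non-mitochondrial rate N, and inhibitors separate them only if they stop M. Taking N as constant, the readings around the test injection are:

R₁ = M₁ + N

R₂ = M₂ + N

If the inhibitors remove a fraction f of mitochondrial consumption, the last reading is:

R₃ = (1 − f)M₂ + N

Her corrected rate is therefore R₂ − R₃ = fM₂, which equals M₂ only when f = 1. In these cells, rotenone plus antimycin A can leave consumption unchanged although the mitochondria respire. Then f = 0, and even a strong uncoupler scores zero. This insensitivity is thinly documented, in one strain, and its cause is unknown, so she should keep the inhibitors and test them.

She should give FCCP-stimulated cells vehicle, the usual dose or ten times that dose, and record for an hour beside cell-free wells and mammalian cells given the same stocks. If neither cell type responds, she should replace the stocks and check the injection. If her cells fall to a plateau that FCCP cannot raise, her subtraction is sound at that dose and time.

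If only the mammalian cells respond, she needs a quantity without R₃:

R₂ − R₁ = M₂ − M₁

The constant background cancels, so comparing this difference with DMSO shows whether respiration rises. Scaling to each well's starting rate gives:

(R₂ − R₁) / R₁ = (M₂ − M₁) / (M₁ + N)

R₁ must be well above cell-free background. N remains in the denominator, and absolute mitochondrial respiration stays unknown.

To confirm uncoupling, she should treat cells for one hour with compound, FCCP or DMSO, including her 2 µM dose, then with 0.1 µM TMRE for 30 minutes, both at 37 °C under nitrogen. After three washes, she should image them and divide each aggregate's integrated fluorescence by its area. If consumption rises and fluorescence falls relative to DMSO, she should conclude that the compound uncouples.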